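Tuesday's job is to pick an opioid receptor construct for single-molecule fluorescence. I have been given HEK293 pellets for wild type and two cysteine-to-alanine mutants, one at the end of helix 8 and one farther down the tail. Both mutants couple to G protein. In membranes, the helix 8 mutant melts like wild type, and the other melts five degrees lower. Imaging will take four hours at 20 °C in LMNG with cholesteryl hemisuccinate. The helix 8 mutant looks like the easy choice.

But I have no measurements in LMNG yet. If that cysteine carries palmitate, removing it could cost nothing in membranes and a great deal in detergent. The other mutant's deficit might almost vanish. With evidence from only one receptor, I cannot predict a reversal, but purifying only my favorite would hide one.

So all three pellets get purified into imaging buffer, with ligand and cholesteryl hemisuccinate held constant. I will try 40 °C, tune it until wild type loses activity measurably, and collect a time course on ice. My score is G protein activation at each time over activation at zero, both minus background. The slower-decaying mutant wins, whatever the membranes said.

Position alone will not tell me where palmitate sits. I need tandem mass spectra of tryptic or chymotryptic peptides from all three, searched for +238.23 Da on cysteine. I must skip reduction and alkylation, and even then I could miss this labile group.

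I will keep the acylated residue, leave N-terminal glycosylation alone, and verify activity after four hours at 20 °C.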